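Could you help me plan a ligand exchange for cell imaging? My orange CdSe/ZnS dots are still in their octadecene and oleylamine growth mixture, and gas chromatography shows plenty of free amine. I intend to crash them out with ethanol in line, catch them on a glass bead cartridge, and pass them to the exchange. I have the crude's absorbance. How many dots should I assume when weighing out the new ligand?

The octadecene matters most, because that oil is what can anchor your dots. Ethanol thins it and leaves clumps that will not adhere alone, so you would probably collect less than planned.

Use nonporous octadecyl-silanized beads, and load with methanol so the undissolved oil films over them. Measure the volume needed to clear 99.5% of injected dye. Wash with twice that volume of methanol, then half that volume of ethanol, stopping if fluorescence escapes. Elute with hexane, recheck free amine, and base your ligand dose on the eluate's absorbance and volume.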